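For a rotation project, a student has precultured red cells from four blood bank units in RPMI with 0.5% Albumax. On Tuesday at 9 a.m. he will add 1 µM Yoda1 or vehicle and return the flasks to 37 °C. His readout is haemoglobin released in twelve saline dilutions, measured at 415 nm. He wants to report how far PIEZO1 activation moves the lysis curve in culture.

The natural plan is to finish before lunch. To see why that fails, work backward from the absorbance.

A cell releases haemoglobin when it swells to its bursting volume. With less internal solute, it needs a more dilute bath to get there. At constant membrane area, the curve's midpoint, C50, therefore changes roughly in proportion to sodium gained minus potassium lost.

PIEZO1 passes both ions, so substantial net loss depends on incoming calcium opening the potassium-selective Gardos channel. Saline with 2 mM calcium allows a shift within 30 minutes. RPMI offers 0.42 mM, which probably explains why detection there takes about six hours. At noon, his curves should still overlap.

It follows that he should sample at 9:30, noon, 3 p.m. and 9 a.m. on Wednesday. For each unit and time, he fits four-parameter sigmoids and computes treated C50 minus vehicle C50, looking for negative values. A parallel half-hour dose in the calcium-containing saline shows whether the stock works. Because the timing has little independent confirmation, his first run should serve as a pilot.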